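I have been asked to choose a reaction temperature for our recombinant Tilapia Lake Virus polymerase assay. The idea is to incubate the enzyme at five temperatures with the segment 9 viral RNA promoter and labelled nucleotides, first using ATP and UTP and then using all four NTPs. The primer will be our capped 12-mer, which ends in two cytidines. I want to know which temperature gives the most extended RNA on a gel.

Before setting up, I should think about whether a weak lane could mean something other than a bad temperature. With this enzyme it can, if the primer is uncapped and carries a third matching base, an adenosine after the two cytidines. That primer gives a faint band with ATP and UTP and nothing detectable in the complete mix. Those are judgements by eye from a single primer pair, but they repeat, and they would be enough to make me redesign such a primer.

So where does mine stop? It stops at the second cytidine, opposite the template base at +1. That is already the two-match overlap this polymerase accepts. Capped primers of 11 to 13 bases with this ending work, and they give stronger bands than the uncapped 9-mer. There is no third match to remove and no reason to compare overlaps.

I'll keep the 12-mer, hold the incubation time and concentrations constant, and add up the extended bands in each lane. Then I'll choose the temperature that gives the most product with all four NTPs.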